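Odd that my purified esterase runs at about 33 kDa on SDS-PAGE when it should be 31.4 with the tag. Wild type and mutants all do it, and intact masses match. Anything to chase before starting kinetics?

No, go ahead with the kinetics. That is a 5% difference, well within the usual accuracy of SDS-PAGE, and the matching intact masses settle it. Tags, uneven SDS binding and prestained ladders all cause shifts of this size. Just use the calculated 31.4 kDa and the tagged protein's extinction coefficient when working out enzyme concentration for kcat.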